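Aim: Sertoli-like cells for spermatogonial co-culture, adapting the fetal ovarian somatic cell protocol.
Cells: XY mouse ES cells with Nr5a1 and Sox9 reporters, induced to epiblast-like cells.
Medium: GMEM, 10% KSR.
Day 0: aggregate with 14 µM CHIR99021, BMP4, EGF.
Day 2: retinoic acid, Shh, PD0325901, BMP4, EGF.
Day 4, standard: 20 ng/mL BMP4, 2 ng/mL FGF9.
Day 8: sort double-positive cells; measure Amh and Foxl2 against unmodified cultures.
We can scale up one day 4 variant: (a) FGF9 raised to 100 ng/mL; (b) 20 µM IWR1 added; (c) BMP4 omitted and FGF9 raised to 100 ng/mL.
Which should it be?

The starting protocol was built to make ovarian somatic cells, and an XY genotype does not ensure that it will make Sertoli cells instead. Supporting cell fate depends on a contest between SOX9 with FGF9 and WNT4/RSPO1 signaling through β-catenin. In culture, Sry expression may be too weak or late to win it. The useful variant is the one that removes the main obstacle as gonadal progenitors emerge.

Is that obstacle a shortage of FGF9? Raising it fiftyfold is appealing because FGF9 sustains Sox9. However, much of its contribution comes from opposing Wnt signaling, and it reinforces a program that must first get started. Some FGF9 is already supplied. A much larger dose could expand progenitors or other mesenchyme without switching their fate, which weakens the case for (a).

Would omitting BMP4 as well solve that? BMP signaling can support Foxl2 and the ovarian program, so (c) has a reasonable basis. Yet it leaves endogenous Wnt active and withdraws a factor that may still be helping to establish the Nr5a1-positive population. It could reduce the pool you hope to convert.

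IWR1 stabilizes Axin and promotes β-catenin destruction, acting directly on the pathway that restrains Sox9. The absence of CHIR by day 4 does not make it redundant, because gonadal cells produce their own WNT4 and RSPO1. Could it undo the earlier induction? The strong Wnt requirement for mesoderm formation should have passed by then. Some loss of progenitor growth or toxicity at 20 µM remains a risk, but the planned sort will show the yield.

Sox9 alone would not establish Sertoli identity, since other lineages express it. Requiring Nr5a1 too, then comparing Amh and Foxl2 with unmodified cultures, already addresses that ambiguity well enough for this choice.

On mechanism, Wnt inhibition is the best bet, though not a certain one. I would scale up (b), adding 20 µM IWR1 on day 4 with BMP4 and FGF9 at their standard concentrations.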